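Why might a powerful treatment change nothing? Wheat lacking a zinc storage transporter is sterilised by surplus zinc, yet adding zinc makes no difference to its grain yield. Ordinary compost already holds enough to leave it with none.

Likewise, a purified binding protein may show no rise in melting temperature when given its true ligand, probably because it retained ligand from the organism that produced it. In each case, the treatment seems to have arrived before the experimenter.

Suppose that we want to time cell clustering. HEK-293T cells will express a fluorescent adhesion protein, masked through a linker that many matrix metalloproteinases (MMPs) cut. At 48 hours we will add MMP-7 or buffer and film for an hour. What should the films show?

This plan also adds an input that the system might supply, which would bring control and treatment together.

| Case | Added input | Prior source |
|---|---|---|
| Wheat | Zinc | Compost |
| Binding protein | Ligand | Probably the producer |
| Clustering | MMP-7 | Cellular MMPs |

Both films may start with clusters already formed, so the true onset would be missed.

HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can unmask such constructs nearly completely. Reports conflict, so compare undigested cells with a version whose length-matched linker needs 3C, a protease they lack. Clustering only with the MMP linker points to host cutting. Washing cannot remove a source that the cells keep making, and the inhibitor marimastat leaves residual activity. Use cells lacking all five genes, including any partner cells, and confirm that clustering now waits for MMP-7.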